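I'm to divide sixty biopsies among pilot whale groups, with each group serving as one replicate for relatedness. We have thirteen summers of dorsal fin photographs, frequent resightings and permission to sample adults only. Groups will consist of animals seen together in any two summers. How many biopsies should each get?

Before dividing anything, I notice that a link, once earned, is permanent. Such a rule can only join things, so a long record may unite sets that spent much of it apart. Two groups that gradually came together would count as one replicate, probably with diluted relatedness, and I would undersample both. Searching for a lone connecting animal wouldn't help, since a merger supplies many links. This can happen in sperm whales; for pilot whales it is my suspicion.

So the list stays provisional. For each well-observed summer I'll calculate daily half-weight association indices within groups, look for modularity above roughly 0.3, and count the days that subsets spent together and apart. Subsets that move steadily from separation to near-constant company stay separate, with their merger dated. Those that merely fluctuate become labelled modules of one group. Then I'll allocate biopsies, covering every subset.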